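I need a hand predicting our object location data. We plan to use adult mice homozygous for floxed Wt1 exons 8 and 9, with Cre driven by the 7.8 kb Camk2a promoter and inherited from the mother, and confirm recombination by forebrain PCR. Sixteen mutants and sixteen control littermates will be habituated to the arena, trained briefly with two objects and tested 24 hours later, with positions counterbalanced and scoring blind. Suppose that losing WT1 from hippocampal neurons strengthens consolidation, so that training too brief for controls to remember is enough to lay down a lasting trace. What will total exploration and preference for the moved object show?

Wt1 is essential in podocytes, and mice lacking one copy throughout the body can develop kidney disease, so I'd first ask whether your mutants might be ill enough to explore less. That would require loss of Wt1 in the kidney. The floxed alleles function until recombined, and this Camk2a promoter drives Cre mainly in postnatal forebrain excitatory neurons. The plausible route to a body-wide deletion is germline recombination, which with Camk2a-Cre is chiefly a problem of expression in the testis. Your Cre comes from the mother, so the kidneys should retain working Wt1, and renal illness is not a realistic explanation for a group difference.

Stronger consolidation acts on what is retained after training and gives no particular reason for the mice to investigate objects more or less overall. At 24 hours, controls will have no usable memory of the original positions, whereas mutants should recognize that one object has moved. Calculate each animal's share of object exploration spent on the moved object, then compare the genotypes directly and test each against 50%. Sixteen per group is reasonable for a sizeable effect.

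Total exploration should be similar between genotypes during both training and testing. Controls should spend about 50% of their exploration time on the moved object, while mutants should clearly prefer it, at perhaps 60 to 70% as a rough estimate.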